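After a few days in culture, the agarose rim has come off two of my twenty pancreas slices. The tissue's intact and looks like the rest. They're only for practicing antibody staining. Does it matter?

No, it doesn't matter, so go ahead and stain them. The agarose is there to support the pancreas during cutting, and it often comes away after a few days of medium changes and handling. With intact tissue that looks like the rest, those two should stain just as well.

They will be a little floppier, with no rim to hold. Move them with a soft brush or a wide-bore transfer pipette, or leave each in one well and change the solutions around it. Remove washes with a hand pipette, since a bare slice is easily lost up a vacuum line.

Make sure they're lying flat when the fixative goes on, because folds become permanent, then fix as you would the others. Around 30 to 60 minutes in 4% paraformaldehyde at room temperature is a reasonable starting point. To mount them, float each in a drop of PBS on the slide, ease it flat with the brush, and wick off the liquid before adding mountant. A spacer about as thick as the slice will stop the coverslip from squashing it.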